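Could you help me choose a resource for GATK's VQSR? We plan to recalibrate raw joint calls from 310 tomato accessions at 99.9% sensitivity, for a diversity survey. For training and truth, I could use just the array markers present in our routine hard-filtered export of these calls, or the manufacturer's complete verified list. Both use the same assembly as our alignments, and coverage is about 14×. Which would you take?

Mismatched coordinates are the usual fear with array lists, but your shared assembly takes care of that. I am more interested in what "verified" certifies, because it was earned with a different measurement from the one being judged. An example can be perfectly real and still be recorded badly. If a filter is taught that such records are good, it probably grows tolerant of errors that look the same.

The manufacturer has shown that each polymorphism exists. VQSR, however, sees only how your reads behave there, including any ambiguous mapping or strand bias. At 99.9% it must also put its cutoff low enough to retain all but one truth site in a thousand. With the complete list, you would probably pass many false SNPs and count them as diversity. The support for this is indirect, but the precaution is cheap.

Take the first option, because even verified markers need to be hard-filtered on your own callset's annotations. Confirm that the export actually dropped records with QD < 2, FS > 60, MQ < 40 or SOR > 3, see that those limits suit your distributions, and count the markers left. Give these to VariantRecalibrator as both training and truth, with a prior of about 13, meaning 95% confidence. Run it on the raw calls, since only the marker resource needs the hard filtering.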